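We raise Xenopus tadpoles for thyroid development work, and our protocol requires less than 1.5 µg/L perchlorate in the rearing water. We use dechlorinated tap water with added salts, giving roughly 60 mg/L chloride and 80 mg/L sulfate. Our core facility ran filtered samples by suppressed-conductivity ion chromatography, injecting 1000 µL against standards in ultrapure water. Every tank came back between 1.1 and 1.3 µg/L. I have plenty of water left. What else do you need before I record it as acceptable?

I need to know how much perchlorate the instrument recovers from your water. In a large injection, the common anions form a broad peak whose tail distorts the small perchlorate peak. Readings around 1 µg/L can fall 30–50% short, and the shortfall grows as volume rises or concentration drops. Agreement between tanks cannot expose it, and using peak height will not cure it.

1. Measure chloride, sulfate, nitrate and carbonate, and prepare perchlorate-free water of similar composition.
2. Spike portions at 1.5 and 5 µg/L, and make equal standards in ultrapure water. The low spike matters most, because high spikes and standard additions can understate the loss.
3. Run both sets at 500, 750 and 1000 µL. Calculate recovery as spiked-water area divided by standard area. Published experience is mixed, so this tells you whether your facility has the problem.
4. Estimate each tank's concentration as its reading divided by the low-level recovery at 1000 µL. At a recovery of 0.65, for example, 1.2 becomes about 1.8 µg/L.
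5. Rerun at a volume that recovers 85–115% and still quantifies your limit. You have too little perchlorate to dilute.
6. If no volume works, use barium/silver/hydrogen-form cartridges to remove sulfate, chloride and carbonate. Add calcium chloride to the sample if its calcium is low or unknown. Rinse the cartridges with 15 mL of water, load no faster than 2 mL/min, and discard the first 6 mL.
7. Put blanks and low spikes through the same treatment, and require a resolution of at least 1.3 from neighbouring peaks. Your limit is about as low as this cleanup can be expected to report, so validate it there. Heavily fouled water may retain other interferences.
8. Confirm anything borderline with matrix-matched standards or mass spectrometry.

Until then, record the tanks as probably over the limit, awaiting confirmation.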